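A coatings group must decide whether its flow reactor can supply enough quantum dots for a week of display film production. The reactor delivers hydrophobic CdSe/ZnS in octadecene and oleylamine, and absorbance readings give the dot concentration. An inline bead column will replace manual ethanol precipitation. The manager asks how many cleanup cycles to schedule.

The cycle count equals demand divided by cVR, where c is crude dot concentration, V is crude volume per cycle and R is recovery. Both V and R depend on how the bed retains dots.

Ethanol-precipitated dots do not attach by themselves, so carrying over the manual solvent would lower capture. Oil does attach to hydrophobic beads, taking its dots along, provided that it remains a separate phase. It follows that you should load with methanol.

Condition nonporous, octadecyl-silanized 70–110 μm beads with methanol, and introduce 2 mL of crude per 24 mL column alongside more methanol. Wash with 2 VE of methanol, where VE elutes 99.5% of a dye pulse. Only afterward use 0.5 VE of ethanol, which extracts more strongly but can dislodge dots. Recover the product in hexane.

Obtain R by dividing the product's absorbance times volume by the feed's, using dilution-corrected first-exciton peaks. Budget initially for R near 0.8 and ten minutes per cycle. These values rest on little evidence, so run your own crude before fixing the schedule.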